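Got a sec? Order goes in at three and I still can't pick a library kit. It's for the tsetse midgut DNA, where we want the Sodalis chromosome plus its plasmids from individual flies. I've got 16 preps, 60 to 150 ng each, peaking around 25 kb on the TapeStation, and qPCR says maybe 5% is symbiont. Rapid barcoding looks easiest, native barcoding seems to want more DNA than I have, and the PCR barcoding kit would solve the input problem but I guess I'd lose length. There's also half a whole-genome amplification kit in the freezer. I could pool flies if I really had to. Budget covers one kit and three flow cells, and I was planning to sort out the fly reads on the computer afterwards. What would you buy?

Buy the rapid barcoding kit, SQK-RBK114.24, and run it with adaptive sampling. It loses little DNA in handling, needs no separate ligation reagents, and cuts open circular plasmids that ligation can miss. Your preps are below the recommended 200 ng, so expect reduced yield, but they should make usable libraries.

The bigger constraint is depth. At 5% symbiont, 30x of a roughly 4.3 Mb genome takes about 2.6 Gb per fly, or over 40 Gb for all 16, which is unlikely from three MinION cells at this input. Rejecting fly reads during the run can give you a few times more Sodalis. Deplete against your Glossina assembly so that unexpected plasmids are kept, first masking anything in that reference that matches Sodalis.

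Start with the five preps containing the most symbiont DNA on one flow cell. Use most of each, gently bead concentrating to 10 µl if needed, and save about 10 ng. Map reads to Sodalis after a few hours and project the coverage per barcode. If you're heading for 30 to 40x, split the other eleven across the remaining cells. If not, spend those cells on fewer flies. Keep the shorter reads for assembly too, since a hard length cutoff can lose the smallest plasmid.

Native barcoding would give longer reads and often better yield, and I'd choose it if you had around 400 ng per fly and the ligation reagents. PCR barcoding gives reads of only a few kilobases, which hurts both repeat resolution and adaptive sampling. Keep the amplification kit for rescuing failed samples from those saved aliquots, as it introduces chimeras and distorts plasmid abundance. I wouldn't pool flies before barcoding, because you'd lose the individual genomes without improving the symbiont fraction.

The rapid kit also preserves methylation, which amplification erases, so save the POD5 files. If fly repeats survive subtraction and give tangles or false plasmids, selecting reads with Dam methylation (6mA at GATC) may help. Check first that known Sodalis reads carry it and fly reads don't.

Before three, check that your sequencing computer's GPU can handle adaptive sampling. If it can't, buy the same kit and plan on two or three flies per cell.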